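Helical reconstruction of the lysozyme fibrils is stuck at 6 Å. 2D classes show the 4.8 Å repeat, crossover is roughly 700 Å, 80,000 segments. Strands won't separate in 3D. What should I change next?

My best bet is a local minimum caused by the starting model or helical symmetry, since your 2D classes already contain the strand signal. Assuming RELION, I'd work in this order:

1. Rebuild the reference with relion_helix_inimodel2d from classes with clear 4.8 Å separation. Scan crossovers from 600 to 800 Å and low-pass the best model to about 10 Å.
2. Refine with the rise fixed at 4.8 Å and the twist at -1.23°, assuming left-handedness. Check the rise against your layer line, as the pixel size may be slightly off. Enable symmetry searches only once strands separate.
3. If there are two equivalent protofilaments, compare C1, C2 and pseudo-2₁ symmetry (2.4 Å rise, 179.38° twist). Missing meridional intensity at 4.8 Å in well-centred classes favours the screw.
4. Remove mixed polymorphs by 3D classification with three or four classes and T around 4 to 20. A uniform 20,000 segments can beat your full set.
5. Re-extract at about 1 to 1.5 Å per pixel in a 250 to 300 Å box, which limits blurring from curvature.

If it still stalls, run your best class alone with progressively higher T and finer sampling, then auto-refine from that map filtered to 4.5 Å. Save polishing and CTF refinement for afterwards, and judge progress by backbone and side-chain density, because the FSC can flatter a wrong solution.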